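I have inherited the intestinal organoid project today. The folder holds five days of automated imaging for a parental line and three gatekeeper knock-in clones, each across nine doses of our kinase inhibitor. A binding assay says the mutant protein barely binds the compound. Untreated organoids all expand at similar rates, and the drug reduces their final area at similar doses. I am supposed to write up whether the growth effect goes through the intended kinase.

My first impulse is to write "off-target," but that assumes the edit changed only binding. Nothing here measures catalysis. I could have an enzyme with half its activity and organoids that look fine because a paralog carries more load. If our compound hits that paralog, sensitization could cancel or outweigh resistance. Imaging would miss this just as a viability assay would.

I therefore need drug-free phosphorylation of a separate substrate, corrected for enzyme amount. If it is low, these curves are inconclusive, and I should try other substitutions.

I also need to profile the compound against coexpressed relatives, taking those with small gatekeepers first. My next plate gets a selective inhibitor of the best candidate and another target inhibitor that leaves both candidate and mutant alone. Our compound and an unrelated drug go beside them. I'll average log mutant-to-parental EC50 ratios over enough independent runs to resolve 1.5-fold changes.

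Hypersensitivity to the paralog inhibitor, without any to the sparing or unrelated drugs, would suggest a confounded comparison, though it wouldn't prove our mechanism. Precedent is slim, so I'd check by restoring full kinase activity.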